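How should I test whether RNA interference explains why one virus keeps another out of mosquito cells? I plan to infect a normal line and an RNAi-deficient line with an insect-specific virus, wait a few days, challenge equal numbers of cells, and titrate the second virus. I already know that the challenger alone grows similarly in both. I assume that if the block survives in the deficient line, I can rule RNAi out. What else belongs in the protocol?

Measure what the first virus alone does to each line's health, right through your harvest day. Use microscopy plus MTT, and express viability as 100 × infected signal / that line's mock signal. The value captures metabolism as well as cell number.

An ordinarily mild virus can wreck an RNAi-deficient culture, which then produces very little challenger. Trouble may start around days three to four and be severe within a week, so cells counted at challenge can fail afterwards. Your challenger-only result cannot detect this. Unless viability is comparable, a surviving block does not rule RNAi out, because damage may have replaced the usual mechanism.

Then complete the design:

1. Base your main conclusions on the normal line.
2. Establish persistent infections, allowing perhaps 10–30 passages for normal growth, normal appearance and steady titres. Ago2 knockouts may die first. Healthy deficient cultures can retain some exclusion, but persistence also lowers virus output, so a weaker block cannot be credited solely to better health.
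3. Challenge at matched densities and calculate log10(challenge-only titre / pre-infected titre). Put viability next to every value, and mark titres near the detection limit, where differences get hidden.
4. Try an unrelated challenger. If it is suppressed only in damaged cultures, suspect a nonspecific effect, remembering that healthy cells sometimes exclude unrelated viruses too.
5. Test RNAi in the normal line using first viruses that do or do not share sequence with the challenger. Look for a severalfold advantage that disappears with an unmatched challenger, plus 21-nucleotide RNAs from both strands of the shared region.

Report a stronger block in sicker cells as probably cytopathic, with RNAi's role undecided. Without viability data, say that damage is the leading untested explanation. This advice rests on limited, correlational cell culture evidence, so measure the effect sizes with your own virus.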